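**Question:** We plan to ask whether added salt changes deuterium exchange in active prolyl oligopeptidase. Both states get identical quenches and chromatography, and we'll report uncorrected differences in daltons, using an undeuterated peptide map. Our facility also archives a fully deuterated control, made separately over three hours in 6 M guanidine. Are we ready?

**Best answer:** One tube holds a potentially reactive mixture for hours, which lets starting material disappear. This protease can indeed cut itself in guanidine, although it ordinarily takes short substrates, so your control may lack some peptides containing proline or alanine. For percent uptake, you would want an inhibited control, plus an uninhibited one for the catalytic peptide that a covalent inhibitor can hide.

However, that damage matters only if the control enters the calculation, and yours supplies neither the peptide map nor the differences.

Run it as written. Keep handling identical so that back-exchange is comparable, subtract the two states' centroid masses for each peptide and time, and label the results as uncorrected.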